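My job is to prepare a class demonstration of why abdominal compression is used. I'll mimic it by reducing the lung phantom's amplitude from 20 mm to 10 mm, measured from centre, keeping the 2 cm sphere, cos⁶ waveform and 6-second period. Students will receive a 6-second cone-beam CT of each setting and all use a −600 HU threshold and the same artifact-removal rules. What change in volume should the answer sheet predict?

Differences between beginners' drawing habits would normally bother me, but the shared contouring rules should keep those small.

I am, though, comparing two conditions with a measurement whose completeness may depend on the condition. An image built from many angles records a long stay well and a short visit poorly. Spread the short visits over more distance, and they can become too faint to count, so more movement needn't give a bigger outline.

Geometry says that my swept volume falls from 16.8 to 10.5 cc. At the larger setting, however, students will be able to outline little except the sphere at exhale. At the smaller one they will capture the whole path. They would conclude that compression enlarges the target.

I couldn't get the size of this reversal from geometry, because it is a particular behaviour of this setup. The fast contour matches the 4DCT maximum intensity projection (MIP) up to 10 mm amplitude, then collapses abruptly. From 15 mm it sits near 1.2 times the static volume, or 40% of the MIP and below. My answer sheet must therefore predict a rise from about 5 cc to about 10 cc.

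To show the real benefit, I'll supply 60-second scans at both settings, alongside their MIPs. Those should fall from roughly 15 cc to 10 cc, and I'll mark the fast 20 mm contour as an incomplete envelope.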